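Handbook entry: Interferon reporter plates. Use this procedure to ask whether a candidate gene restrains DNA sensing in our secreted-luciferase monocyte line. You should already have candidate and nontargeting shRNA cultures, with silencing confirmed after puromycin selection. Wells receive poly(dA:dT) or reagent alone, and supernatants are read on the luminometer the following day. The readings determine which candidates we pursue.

1. Lyse the cells for RNA when collecting supernatants, because stimulation can restore a silenced transcript overnight.
2. Quantify the candidate in all four groups, since nontargeting cells may show no change.
3. Divide its reference-normalized level in knockdown wells by that in nontargeting wells, separately for each treatment. A ratio climbing toward 1 makes equal luminescence inconclusive.
4. Retest such candidates by knockout or acute inhibition, which work without RNA interference.
5. Blot parallel wells too, because evidence for rebound is slim and covers only mRNA.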